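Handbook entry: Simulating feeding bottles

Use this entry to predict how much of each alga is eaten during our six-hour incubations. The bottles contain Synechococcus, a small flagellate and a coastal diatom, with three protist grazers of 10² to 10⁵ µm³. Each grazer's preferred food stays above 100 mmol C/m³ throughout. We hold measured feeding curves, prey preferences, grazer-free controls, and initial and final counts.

1. Check food levels. A refuge shared across grazer sizes can favor tiny algae over diatoms when prey becomes scarce. Here food stays hundreds of times above likely thresholds, so scaling them by size is unnecessary.
2. Use ordinary saturating ingestion, gmax·F/(F + k), with preference-weighted food F and each grazer's measured maximum rate and half-saturation constant, because these govern well-fed grazing.
3. Multiply by grazer biomass, allocate by weighted prey abundance and integrate over six hours, including growth from the controls because algae keep dividing.
4. Compare final counts by species, since totals hide errors.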